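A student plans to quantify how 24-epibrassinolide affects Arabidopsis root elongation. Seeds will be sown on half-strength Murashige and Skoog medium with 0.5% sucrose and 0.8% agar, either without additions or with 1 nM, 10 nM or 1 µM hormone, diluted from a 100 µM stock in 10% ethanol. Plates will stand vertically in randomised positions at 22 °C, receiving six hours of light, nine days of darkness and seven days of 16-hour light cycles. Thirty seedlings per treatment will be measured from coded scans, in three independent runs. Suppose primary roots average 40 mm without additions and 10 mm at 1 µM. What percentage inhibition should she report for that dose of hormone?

The calculation compares the length lost with the control length, so it holds provided that the hormone causes the difference and the scans capture the whole root.

Following the hormone from stock to plate, reaching 1 µM requires a hundredfold dilution, which also delivers 0.1% ethanol, or about 17 mM. The plates without additions contain none. Ethanol can evaporate, enter the seedlings or be metabolised, and it can influence growth. At this concentration, however, its effect on root length is likely to be small beside a fourfold shortening, whereas strong inhibition is expected from micromolar epibrassinolide. Even if ethanol alone shortened roots by a tenth, to 36 mm, inhibition against that control would still be 72%. The solvent would have to halve root length to bring the figure down to 50%. A matched ethanol control is a sensible addition, but its absence does not undermine this reading.

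Some hormone may also adsorb to surfaces, degrade or be metabolised over sixteen days. Such losses would lower the actual exposure without creating false inhibition, and the result is conventionally stated against the concentration supplied.

Following the root from plate to scan, high brassinosteroid doses can cause waving or coiling, so a straight line from base to tip would leave some length uncounted. Tracing along the root from the root-hypocotyl junction avoids this and excludes the long hypocotyl formed in darkness. This is ordinary measuring practice, and nothing given suggests that the lengths are wrong.

She should report 75% inhibition of primary root length at a nominal 1 µM 24-epibrassinolide, calculated as 100 × (40 − 10)/40. The report should specify that this is relative to unsupplemented medium under the stated light regime, and that the treated medium contained 0.1% ethanol.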